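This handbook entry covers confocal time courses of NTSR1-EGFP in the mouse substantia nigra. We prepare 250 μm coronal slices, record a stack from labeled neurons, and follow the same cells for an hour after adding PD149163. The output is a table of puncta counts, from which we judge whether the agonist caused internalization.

1. Recover and hold slices in 1 μM SR48692. Without this reversible antagonist, neurotensin probably released during cutting can internalize receptors early and shrink your measured effect.
2. Switch to drug-free ACSF only when imaging, so that protection lasts until the baseline stack.
3. After that stack, apply 10 μM PD149163. This high dose gives a clear response despite antagonist carryover, whereas lower doses may not.
4. On your first attempt, also stimulate slices recovered without antagonist, because the benefit rests on qualitative observation and needs checking on your rig.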